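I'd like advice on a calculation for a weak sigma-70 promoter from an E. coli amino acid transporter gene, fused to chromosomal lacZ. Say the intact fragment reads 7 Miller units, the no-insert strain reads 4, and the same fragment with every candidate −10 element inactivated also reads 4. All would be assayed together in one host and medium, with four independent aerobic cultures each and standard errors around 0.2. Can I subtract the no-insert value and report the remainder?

Subtract the no-insert mean as you propose, giving 3 Miller units on those figures. The standard error is √(0.2² + 0.2²), or about 0.3.

That subtraction misleads when a fragment's own background differs from the no-insert reading. The latter can be about twice as high, which can cancel a weak promoter's whole signal. Your inactivated fragment and no-insert strain agree under identical conditions, however, so either baseline gives the same answer. Report the promoter as active at 3 ± 0.3 Miller units above background.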